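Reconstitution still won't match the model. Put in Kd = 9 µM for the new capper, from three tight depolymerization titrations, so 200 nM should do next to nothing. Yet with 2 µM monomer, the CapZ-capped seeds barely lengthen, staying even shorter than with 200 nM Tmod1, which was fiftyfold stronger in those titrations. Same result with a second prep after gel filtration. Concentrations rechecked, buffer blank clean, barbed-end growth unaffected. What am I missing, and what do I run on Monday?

Your 9 µM is a midpoint for slowing subunit loss, and probably isn't the Kd at growing ends. Blocking addition is a separate activity that can need far less protein, so a capper can trail Tmod1 in depolymerization yet beat it in elongation. Simple sequestration can't explain it with 200 nM against 2 µM actin.

On Monday, titrate 2 nM to 2 µM capper alongside Tmod1 on CapZ-capped seeds with 2 µM monomer (8% pyrene-labeled), with no-capper and seed-free controls. Fit normalized initial slopes to a hyperbola. Use that apparent Kd for modeling growth, keeping 9 µM for shrinkage.

The mechanism is uncertain. Your capper may obstruct incoming monomers without holding terminal subunits, prefer ATP or ADP-Pi ends, or cap as a complex with monomer. To separate these later, repeat depolymerization with 200 nM capper, with and without 0.3 µM monomer, and separately with 25 mM phosphate, each against matched no-capper controls. Stronger capping with phosphate suggests nucleotide preference. Rescue only by monomer favors the complex, which you can check by measuring G-actin binding and repeating elongation at 1 and 4 µM monomer.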